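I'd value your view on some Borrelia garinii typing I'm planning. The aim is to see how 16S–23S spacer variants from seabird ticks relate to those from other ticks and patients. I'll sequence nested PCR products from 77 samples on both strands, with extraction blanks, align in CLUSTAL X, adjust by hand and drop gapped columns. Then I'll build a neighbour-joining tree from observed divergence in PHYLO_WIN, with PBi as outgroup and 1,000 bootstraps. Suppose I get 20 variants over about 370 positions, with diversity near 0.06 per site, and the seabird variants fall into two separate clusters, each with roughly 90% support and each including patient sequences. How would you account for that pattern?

I'd read that as seabird ticks carrying at least two spacer lineages, both shared with strains that infect people. The simplest account is repeated exchange between marine and terrestrial cycles, plausibly helped by birds moving between them.

Could neighbour-joining on uncorrected distances have manufactured the split? That becomes a danger when repeated substitutions hide much of the divergence or some branches are very long. Your diversity of 0.06 means roughly 22 differences per pair over 370 positions, and a simple correction for multiple hits only moves it to about 0.063. So there is useful signal and little saturation. With both clusters near 90% support, I'd expect likelihood or parsimony to recover them too, perhaps shuffling weakly supported tips. And a different root wouldn't remove the patient sequences from beside their seabird relatives.

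I'd therefore report that the seabird variants do not form a separate, exclusively marine lineage at this locus. They belong to two groups that also contain human-infecting strains, with the direction and timing of exchange left open.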